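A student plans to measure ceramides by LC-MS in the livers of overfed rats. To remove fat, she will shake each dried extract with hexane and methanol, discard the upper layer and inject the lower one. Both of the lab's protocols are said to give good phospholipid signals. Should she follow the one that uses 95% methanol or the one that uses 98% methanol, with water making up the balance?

Water in the methanol can lower ceramide signal while phospholipids look fine. In mouse pancreas extract partitioned once at 2:1 hexane to methanol, expect about a quarter less at 2% water and more than half less at 5%, relative to anhydrous methanol.

Question 1. Which protocol should she start with?

She should start with 98% methanol. In pancreas, 2% water curbs the triglyceride and cholesteryl ester carryover that anhydrous methanol allows, and it keeps more ceramide than 5% does.

Question 2. How can she tell whether rat liver behaves the same way?

She should add deuterated ceramide before extraction, partition aliquots of one extract at 0% and 2% water, and measure ceramide, standard and triglyceride in both layers. Ceramide falling in methanol and rising in hexane shows partition loss. The standard corrects for it only if the ceramide-to-standard ratio stays constant.

Question 3. What if too much fat remains?

She should first try larger volumes or repeated partitions, recheck the ceramides, and adopt the least water that clears enough fat.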